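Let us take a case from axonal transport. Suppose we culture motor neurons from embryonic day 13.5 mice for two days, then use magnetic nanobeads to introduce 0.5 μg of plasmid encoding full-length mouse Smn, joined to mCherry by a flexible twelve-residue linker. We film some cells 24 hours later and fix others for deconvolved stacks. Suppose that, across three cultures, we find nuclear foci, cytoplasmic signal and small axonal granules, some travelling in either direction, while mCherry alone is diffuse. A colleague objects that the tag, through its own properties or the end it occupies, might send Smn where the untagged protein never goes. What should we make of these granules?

Let's start with what tagging assumes: the fluorophore adds little stickiness, leaves binding surfaces accessible, and stays attached to its partner. Those conditions are easiest to meet with a soluble monomer, whereas Smn oligomerises through its C-terminal region and works in a large complex.

So could the tag create the granules? Oligomerisation can amplify weak interactions between tags, which our diffuse control would miss. But mCherry is essentially monomeric, the flexible linker reduces obstruction, and we see the expected nuclear foci and cytoplasmic pool. More importantly, untagged endogenous Smn is already known to form axonal granules in motor neurons. Our colleague needs the tag to have disrupted normal targeting and then recreated the normal pattern, which is unlikely.

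We should also ask whether we are seeing mCherry surviving in lysosomes, since these move both ways too. That could contribute some puncta, but expression has lasted only a day and mCherry alone stays diffuse, so it is unlikely to explain most of them. Overexpression could likewise enlarge granules or add some, although small mobile particles fit transport complexes better than bulk aggregates do.

We should therefore read these as Smn-containing granules, some undergoing bidirectional axonal transport, that most likely reflect the protein's normal behaviour. We would take sizes and numbers from dim cells, and make no claim yet about cargo. Staining endogenous Smn in untransfected neurons, co-staining for Gemin2 or moving the tag to the other end would answer our colleague directly, and we should expect agreement.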